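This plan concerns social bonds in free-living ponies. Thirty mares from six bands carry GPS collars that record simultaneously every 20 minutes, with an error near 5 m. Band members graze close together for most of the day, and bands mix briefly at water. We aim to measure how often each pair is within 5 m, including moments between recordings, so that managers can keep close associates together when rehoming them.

We will predict each mare's position every minute, count 20-minute windows containing any close minute, and compare daily rates with raw rates pair by pair, separating band-mates from outsiders. Predictions alone could understate the strongest bonds. Although they reveal rare meetings, individually smoothed tracks can drift metres apart for whole windows, costing companions more contacts than they gain. For every declining pair, we will examine fitted distances at recorded contacts and give managers both rates. Accuracy in cohesive bands is uncertain, so we will test it by thinning simulated band movements.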